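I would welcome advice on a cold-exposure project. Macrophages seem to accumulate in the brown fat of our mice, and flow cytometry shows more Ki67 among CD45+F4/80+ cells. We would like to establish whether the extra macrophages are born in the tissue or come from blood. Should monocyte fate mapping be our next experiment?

F4/80 also marks monocyte-derived dendritic cells, which expand in cold brown fat, so your Ki67 may be theirs. Fate mapping alone cannot tell, because monocytes produce both cell types. Settle identity first. Remove eosinophils and monocytes, gate CD64+MerTK+ macrophages, and identify CD11c+MHCII+ dendritic cells among the rest. Count each population and measure two-hour EdU uptake around day four. Claim macrophage division only if their own labelling exceeds that in warm controls. Limited transcript evidence favours dendritic cells, so for now write "cycling F4/80+ myeloid cells".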